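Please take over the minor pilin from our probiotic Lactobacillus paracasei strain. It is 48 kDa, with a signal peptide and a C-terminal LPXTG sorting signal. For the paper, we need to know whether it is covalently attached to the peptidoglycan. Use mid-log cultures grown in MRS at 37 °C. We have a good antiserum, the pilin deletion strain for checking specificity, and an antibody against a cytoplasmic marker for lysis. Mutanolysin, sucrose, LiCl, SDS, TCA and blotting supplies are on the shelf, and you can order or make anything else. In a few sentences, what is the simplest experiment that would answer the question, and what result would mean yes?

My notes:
The sorting signal makes wall anchoring plausible, but a pilin can also use that motif to join another pilin, so the sequence settles nothing. My first thought is to digest cells with mutanolysin in sucrose and blot the supernatant. However, removing the wall also frees proteins that were merely stuck to it or held behind it. A clean cytoplasmic marker would not distinguish those from anchored protein.

Would washing with LiCl first be enough? It strips many electrostatically bound proteins, but tight binders and pili still held at the membrane could survive. Boiling SDS is the better discriminator, because it disrupts both associations while leaving the sortase's amide bond intact.

That leaves physical trapping, which is a real risk here. Pilus polymers are covalent, survive SDS and might stay caught in intact sacculi. Breaking the cells before extraction should let them wash out. Any that simply leach from the fragments afterwards would also appear in an incubation without enzyme, so release has to depend on digestion.

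I also should not insist on a band at 48 kDa. A minor subunit built into pili will run as a high ladder or smear, and attached wall fragments can blur the monomer. The deletion strain will tell me which signal is really ours. A ladder alone shows only polymerisation, and even a wall-bound ladder could mean attachment through other subunits, so the paper should not claim that this pilin's own threonine carries the bond.

I will bead-beat mid-log wild-type and deletion cells, boil the wall fragments in 4% SDS until no more pilin comes off, and wash out the detergent thoroughly. I will then incubate equal portions with and without mutanolysin and blot the supernatants from a gradient gel. Yes means pilin that stays with the walls through boiling SDS and is released only by mutanolysin, with no corresponding signal from the deletion. That would make me quite sure it is covalently attached, directly or through the pilus.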